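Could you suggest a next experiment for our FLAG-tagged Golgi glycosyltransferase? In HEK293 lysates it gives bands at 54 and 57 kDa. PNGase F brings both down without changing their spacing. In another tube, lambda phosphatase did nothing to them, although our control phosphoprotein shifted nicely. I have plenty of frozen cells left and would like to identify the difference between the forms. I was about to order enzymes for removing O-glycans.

Two forms of an N-glycoprotein can withstand either of your treatments alone and still merge when given both. The sugars may obscure the mobility change, or the phosphate may be inaccessible until the protein is unfolded or deglycosylated. Your control establishes enzyme activity without excluding either possibility, so hold that order.

Make fresh lysate with protease inhibitors, omitting phosphatase inhibitors. Denature it, counter the SDS with NP-40, and divide it among four tubes: no enzyme, each enzyme singly, and PNGase F followed by lambda phosphatase. Give every tube the same buffers, manganese, and incubation times.

Load the PNGase F sample beside the doubly treated one, on a gel that resolves the smaller products. Closure of the gap points to phosphorylation, provided the remaining band holds about the combined signal and phosphatase inhibitors block the change. A gap that outlasts complete digestion makes O-glycans, cleavage, or alternative initiation more plausible, though some phosphate resists removal.

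How often single digests mislead is unknown, but those two lanes will test it for your construct.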